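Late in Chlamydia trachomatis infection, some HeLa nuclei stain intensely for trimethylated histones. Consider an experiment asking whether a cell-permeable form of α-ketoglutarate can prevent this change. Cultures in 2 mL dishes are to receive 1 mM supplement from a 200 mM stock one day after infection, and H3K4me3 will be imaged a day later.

Delivery determines how much hypermethylation remains to be studied. It is tempting to prepare supplemented medium and exchange it for the old, but feeding at this stage partly suppresses the mark on its own. A similarly fed vehicle dish controls for the exchange while concealing how far the infection's effect has shrunk.

The supplement should therefore enter the medium the cells already occupy. The required volume is V × C / (S − C), where V is culture volume, C the target concentration, and S the stock concentration. Here, about 10 µL is blended with a little of the dish's medium and returned. Vehicle dishes receive solvent identically.

Two further conditions, undisturbed and fed only, complete the design, and all four have mock-infected counterparts. Undisturbed infected dishes establish the full phenotype. Against them, fed dishes show the cost of exchange, and vehicle dishes test the still unproven expectation that direct addition avoids it.

Nuclei are scored individually with inclusions excluded. Bacterial load is measured alongside, since reduced growth also lowers methylation.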